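It is easy to misread a cell's faster weight gain on entering mitosis as faster biosynthesis. Animal cells also swell at that moment, and the extra gain may come from ions taken up as they do. Weighing the cell in liquid registers those along with newly made material.

Microbiologists face something similar when they estimate bacterial polysaccharide from the Congo red dye removed by spinning down a culture. The antibiotic gentamicin can precipitate the dye too, and that loss is scored as polysaccharide. Both measurements respond to more than the thing they are used to report.

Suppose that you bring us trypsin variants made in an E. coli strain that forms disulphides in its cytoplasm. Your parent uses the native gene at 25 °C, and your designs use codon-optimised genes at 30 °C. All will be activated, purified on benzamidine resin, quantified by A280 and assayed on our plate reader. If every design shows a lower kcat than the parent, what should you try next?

Look first at the concentration, since it comes from an unselective signal, and such signals overstate one contributor when others are present. Working trypsin is your equivalent of new biomass or polysaccharide. Impaired trypsin, like the ions or precipitated dye, would add to the reading. That depresses calculated kcat and could make you discard good designs. Unlike gentamicin, it can't simply be left out of the medium.

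For periplasmic enterokinase light chain, gene version and expression temperature can shift apparent kcat severalfold despite active-site affinity purification, probably because folding differs. Your enzyme may or may not follow suit, so make the parent both ways to find out.

Before redesigning anything, move the mutations into one coding background. Use a single expression temperature, chosen by the parent's specific activity, and grow more culture for weak producers. Bring us independent preparations, titrated for active sites if possible, and reject a design only if it still falls short of the matched parent.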